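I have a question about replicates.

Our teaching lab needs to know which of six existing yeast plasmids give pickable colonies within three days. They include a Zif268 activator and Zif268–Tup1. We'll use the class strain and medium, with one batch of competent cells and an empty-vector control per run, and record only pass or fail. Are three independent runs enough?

Uneven competence would be the common objection, but the shared batch and control cover it.

One plasmid does couple a short binding site to silencing, which can hit essential genes by accident. That is probably why Zif268–Tup1 can stall colonies when the activator doesn't, and why anyone designing a repressor should start from TetR.

It would mislead you if you attributed poor growth to the intended target, or were counting on those colonies. You are only asking whether they appear in time, so a stalled plate is a correct "fail", whatever its cause. Run your three transformations per plasmid, score on day three, and keep the plasmids that pass every time.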